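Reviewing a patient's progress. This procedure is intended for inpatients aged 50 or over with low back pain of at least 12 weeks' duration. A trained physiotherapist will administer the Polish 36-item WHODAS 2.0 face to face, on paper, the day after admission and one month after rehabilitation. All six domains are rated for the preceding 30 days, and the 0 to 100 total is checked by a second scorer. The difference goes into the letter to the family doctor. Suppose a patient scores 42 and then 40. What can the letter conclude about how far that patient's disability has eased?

The observed change is two points in the favourable direction, and its meaning depends on how much an unchanged patient's score varies between interviews. Pain fluctuates, recall over 30 days is imperfect, and interviewers prompt differently. As a rough illustration, a between-patient standard deviation of 15 and a retest reliability of 0.90 to 0.95 give a standard error of measurement of about 3 to 5 points. The change needed to exceed noise with 95% confidence is 2.77 times that, or roughly 9 to 13 points. For two points to qualify, the error would have to be about 0.7, implying an implausible reliability near 0.998. The instrument can thus distinguish substantially different levels of disability while being unable to resolve this change.

The handling steps do not remove that uncertainty. Paper recording adds little error, and the second scorer catches arithmetic mistakes but cannot correct variation in the answers. Training improves consistency, although a face-to-face interview with a treating physiotherapist may encourage a patient to report improvement. Even a slight tendency of that kind could supply two points.

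The recall periods are reasonably matched, since the first mostly covers life before admission and the second covers life after rehabilitation. However, the total includes domains such as cognition and getting along with people, which may barely respond to back treatment and could dilute a real gain in mobility.

The letter cannot conclude that disability has eased, or that rehabilitation failed. Suitable wording would be: “The WHODAS 2.0 score was 42 on admission and 40 one month after rehabilitation, with higher scores indicating greater disability. This difference is within expected measurement variation and does not demonstrate a change in overall disability.” Any account of progress should draw on the mobility and life activities domains, pain, observed function and the patient's own assessment.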